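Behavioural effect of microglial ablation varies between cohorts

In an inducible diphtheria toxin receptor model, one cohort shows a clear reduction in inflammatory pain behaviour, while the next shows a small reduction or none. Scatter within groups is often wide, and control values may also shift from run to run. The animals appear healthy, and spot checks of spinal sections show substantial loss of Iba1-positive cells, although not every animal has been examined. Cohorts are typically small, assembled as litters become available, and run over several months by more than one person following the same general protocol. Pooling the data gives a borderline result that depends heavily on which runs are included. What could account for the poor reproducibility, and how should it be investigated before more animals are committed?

The likeliest explanation is a modest effect measured in small, noisy cohorts, with the most striking run overestimating it. Shifting control values point to differences in tester, habituation, irritant preparation, sex or age, and these become bias if groups are unbalanced within runs. Variable depletion comes next. Spot checks can miss partial failures, toxin loses potency with repeated thawing, and microglia rebound within days. Finally, an inconsistent interval between tamoxifen and toxin changes how many peripheral macrophages are lost. The test day matters too. In CX3CR1-CreER mice, the toxin kills dorsal root ganglion macrophages even after a washout, and they recover about three days after the last dose, ahead of microglia. These cells can promote pain, so cohorts tested earlier could show larger effects despite similar spinal staining.

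Existing material should separate these. Plot every animal by cohort, annotated with tester, sex, age, reagent lots and intervals, including days since the last toxin dose. Analyse all runs together with cohort as a blocking factor, excluding only documented technical failures. If the cohort effect estimates have broadly overlapping confidence intervals, sampling noise may be sufficient explanation. Have one blinded observer rescore any videos, and count dorsal horn microglia and ganglion macrophages in all stored tissue. Disagreement on rescoring implicates the scoring, while weak effects in poorly depleted cohorts implicate dosing or timing.

Then run one confirmatory study, powered for the smallest worthwhile effect using the pooled variance. Detecting a difference of one standard deviation takes about 17 animals per group. Litters can still enter in batches, provided each contains both groups, with one blinded tester, fixed intervals, single-use toxin aliquots and histology on every animal. For an acute assay, test on day 3 and stain the ganglia too, since recovery may vary with the regimen. If that study excludes a worthwhile effect, stop.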